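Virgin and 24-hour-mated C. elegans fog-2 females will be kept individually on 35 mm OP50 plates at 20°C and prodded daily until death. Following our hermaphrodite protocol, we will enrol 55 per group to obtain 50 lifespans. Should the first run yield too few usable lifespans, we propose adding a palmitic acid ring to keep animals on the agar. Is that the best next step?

**Comments.** The enrolment rests on experience with a different kind of subject, and an extrapolation tends to hide just how different the new kind is. In colloid work, doses extrapolated from long polymers can be far too small to clump coated beads with short ones, so the whole trial range must move upward.

Here, hermaphrodite rates make any shortfall look like a small leak that a fence could stop. Yet desiccation may account for just 1% of virgins, and a fenced repeat could fail again. Over half can instead suffer vulval rupture, possibly owing to unreleased oocytes. Even brief mating, which nearly eliminates rupture, can remove half through internal hatching. This pattern isn't consistent across laboratories, so establish whether it is yours.

1. Treat the first run as a pilot, following it to the end and classifying every loss.
2. Add a barrier only if escape proves substantial.
3. Divide 50 by the observed retention. Until that is known, assume 40–45% and reserve plates for 125 per group.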